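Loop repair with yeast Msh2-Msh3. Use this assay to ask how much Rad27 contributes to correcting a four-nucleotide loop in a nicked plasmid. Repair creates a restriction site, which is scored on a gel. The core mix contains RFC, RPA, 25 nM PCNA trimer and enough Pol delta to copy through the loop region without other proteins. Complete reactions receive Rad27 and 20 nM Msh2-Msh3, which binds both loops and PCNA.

1. Run the core alone. Pol delta can create the site by strand displacement, so product here needs no nuclease.

2. Run the core with Msh2-Msh3, omitting Rad27. The related Msh2-Msh6 nearly erases displacement product when slightly above PCNA and still inhibits somewhat at about 0.4 per trimer. Msh2-Msh3 at 0.8 might also lower it.

3. Repeat step 2 with PCNA clearly above Msh2-Msh3, for example at 100 nM. A signal that falls and then recovers shows suppression, whether or not competition for scarce PCNA is the reason.

4. Run the core with Rad27, both with and without Msh2-Msh3. Rad27 can generate product by itself in the core mix, so yield does not prove loop recognition.

5. Record total cut DNA and mature product separately, since a displaced flap slows the fragment that carries it.

6. Choose the baseline last, because subtracting a background that Msh2-Msh3 has removed would shortchange Rad27. If steps 1 to 3 show suppression, try the step 2 reaction as your baseline first.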